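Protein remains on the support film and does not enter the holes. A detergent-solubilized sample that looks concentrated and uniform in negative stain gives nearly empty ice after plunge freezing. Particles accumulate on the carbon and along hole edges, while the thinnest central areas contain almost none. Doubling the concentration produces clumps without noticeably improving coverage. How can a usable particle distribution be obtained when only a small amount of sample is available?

Use grids with a continuous 2 nm carbon film or graphene oxide over the holes. The protein evidently likes carbon, and adsorption typically cuts the concentration needed about tenfold. Glow discharge carbon gently for about 10 seconds, apply 3 µl at 0.05 to 0.2 mg/ml, wait 30 to 60 seconds and blot for about 3 seconds. Below roughly 200 kDa, favor graphene oxide for its lower background, and skip the usual glow discharge, which damages it.

For open holes, there are two likely causes:

1. The support is soaking up the protein, which fits if even thick ice is empty. Apply sample, wait 30 seconds, blot by hand and apply again, so the first drop saturates the surface. All-gold grids also help, especially when PEG-thiol treated.
2. The ice is too thin for the protein and its micelle, which fits if particles appear as the ice thickens. Shorten the blot by 1 to 2 seconds, try smaller holes, and collect in the ring where particles sit.

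Return to the original concentration or below, and spin for 10 minutes before freezing to remove clumps. Work out blotting with matching detergent buffer to save protein. If both routes fail, exchange into amphipol or nanodiscs, since free detergent hinders adsorption to films and changes how the ice thins.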